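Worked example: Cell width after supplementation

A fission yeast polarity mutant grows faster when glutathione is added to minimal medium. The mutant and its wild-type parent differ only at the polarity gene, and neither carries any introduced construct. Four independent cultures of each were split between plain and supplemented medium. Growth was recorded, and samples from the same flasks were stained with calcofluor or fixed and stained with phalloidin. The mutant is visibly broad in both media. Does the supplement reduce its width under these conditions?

A comparison of treated and untreated cells can mislead when they express a live actin reporter such as Lifeact-GFP. The reporter can partly correct shape in both groups and so conceal a response. These strains express no reporter, and phalloidin was applied after fixation, when it could no longer influence growth. The direct comparison is therefore appropriate, and no additional strains are needed.

First, confirm from the growth records that glutathione helped the mutant in the flasks that were sampled. Compare untreated mutant with untreated wild type to establish the size of the width defect.

Second, code the images so that the scorer does not know the treatment. Measure width at the septum in dividing cells. Record septum curvature, septum number and calcofluor intensity as separate outcomes, because they need not change together. Score actin patch distribution separately in the phalloidin samples.

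Third, average the widths within each flask. For each split culture, calculate rescue as the untreated mean minus the treated mean. This gives four values for the mutant. The culture is the unit of replication, however many cells were measured.

Fourth, calculate the mean and standard deviation, s, of these values. With four pairs, the 95% confidence interval is the mean ± 3.18 × s/√4. Repeat the calculation for wild type to see whether any narrowing is particular to the mutant.

Finally, read the interval against the size of the defect. An interval wholly above zero supports narrowing. A tight interval around zero means that glutathione improves growth without appreciably correcting width. An interval that includes both zero and a substantial correction calls for more cultures.

A precise negative result can be reported as it stands for this strain, dose and medium. Whether the growth benefit comes from intact glutathione or from its breakdown products is a separate question that these measurements do not address.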